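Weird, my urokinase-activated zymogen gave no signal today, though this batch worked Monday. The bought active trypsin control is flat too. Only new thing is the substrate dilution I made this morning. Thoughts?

This morning's substrate dilution is the best bet. The trypsin control doesn't need urokinase, so its failure points to something shared, and your zymogen is probably fine.

1. The dilution may contain too little substrate or the wrong one. A unit slip, a similar tube or an incompletely thawed DMSO stock would do it. Thaw fully, vortex and remake it.

2. The diluent may be wrong, such as an acidic buffer or one containing inhibitor. Use Monday's buffer and check that the pH is around 8.

3. The reader may have loaded different settings. Compare wavelengths, gain and read position with Monday's file.

The quickest test is trypsin against today's dilution and a fresh one, side by side for ten minutes, adding Monday's if any remains. Include a well of free dye, such as 1 µM AMC if that's your reporter.

If only today's dilution fails, discard it and rerun. If the free dye is invisible, it's the reader. If the dye reads but every reaction stays flat, try a new substrate stock with fresh buffer and trypsin.

Before pipetting, glance at today's raw counts. Values near plain buffer suggest missing substrate, while high, flat values suggest detector saturation or substrate that was already cleaved, perhaps through trypsin contamination of the dilution.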